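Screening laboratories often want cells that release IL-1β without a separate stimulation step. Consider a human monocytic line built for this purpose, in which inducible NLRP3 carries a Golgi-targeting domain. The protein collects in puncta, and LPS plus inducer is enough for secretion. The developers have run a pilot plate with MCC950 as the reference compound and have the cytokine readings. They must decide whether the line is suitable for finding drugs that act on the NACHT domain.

Rejecting the line because MCC950 barely inhibits it would confuse resistance to one drug with independence from its target domain. MCC950 holds NACHT in a closed conformation. When a scaffold crowds NLRP3 enough to activate it, that conformation appears to loosen. Inhibition may then be slight or absent, even with an intact binding site and drug supplied before expression. Constitutive activity alone is not the explanation, since the mouse disease mutant R258W remains sensitive.

Begin by classifying the line. Image it after priming and induction, and compare secretion with and without nigericin. Puncta together with trigger-free release are the warning sign.

Next comes the most informative step, a comparison of inhibitors with different mechanisms. Alongside 0.1–10 µM MCC950, titrate the covalent agents oridonin (0.5–2.5 µM) and RRx-001 (0.1–0.5 µM), the reported ATP-site inhibitor CY-09 (1.5–6 µM), and the indirectly acting deubiquitinase inhibitor G5 (0.3–1.25 µM). Apply each 30 minutes ahead of LPS and inducer, take supernatants about 11 hours later, and compute 100 × treated/vehicle for the same construct.

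Three controls make the curves readable. Establish that MCC950 inhibits both nigericin-stimulated wild type and R260W, the human equivalent of R258W. Run the panel on a trimerized pyrin domain, which recruits ASC without NACHT, and exclude doses that suppress it. Finally, put a Walker A mutation into the fusion to disable ATP binding.

A fusion that responds to the other compounds and needs ATP binding still signals through NACHT. It can serve in a screen with another reference inhibitor, although it may miss compounds that work like MCC950. A fusion that resists everything and needs no ATP binding probably just brings pyrin domains together.

These expectations come from a few engineered proteins in mouse macrophages, and the conformational explanation has not been measured directly. A human line may behave differently, so complete these checks before screening.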